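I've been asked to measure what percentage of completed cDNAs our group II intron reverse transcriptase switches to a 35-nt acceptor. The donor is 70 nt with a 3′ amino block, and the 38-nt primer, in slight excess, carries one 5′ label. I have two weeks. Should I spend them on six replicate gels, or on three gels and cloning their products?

Longer products won't look unfairly bright, since each molecule has just one label.

I am less comfortable that the first option identifies everything by distance travelled. If two things travel equally far, the measurement merges them, and repetition only makes the merged number more precise. Analysts meet this with microcystin, a water contaminant whose isomers can share mass and retention time. The intended form reads high until they examine fragments that distinguish it.

For me, the intended form is a 105-nt switch to acceptor, and its companions would be made from donor alone. Six gels could agree beautifully on an inflated percentage.

The block won't protect me. This enzyme can jump to another donor's end or interior regardless, and free primer appears to initiate at template ends, which would give about 108 nt. So I'll take the cloning option, with no-acceptor and primer-plus-acceptor lanes alongside.

I'll amplify each longer region without requiring acceptor sequence and read about 100 independent clones. For each, I need intensity I, the fraction c beginning with a properly primed, complete donor copy, and the fraction a of all reads continuing from such a copy into acceptor. The weighting is unvalidated, so with U as completed, unswitched signal, I'll report 100 × Σ(I × a) / [U + Σ(I × c)] as an estimate.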